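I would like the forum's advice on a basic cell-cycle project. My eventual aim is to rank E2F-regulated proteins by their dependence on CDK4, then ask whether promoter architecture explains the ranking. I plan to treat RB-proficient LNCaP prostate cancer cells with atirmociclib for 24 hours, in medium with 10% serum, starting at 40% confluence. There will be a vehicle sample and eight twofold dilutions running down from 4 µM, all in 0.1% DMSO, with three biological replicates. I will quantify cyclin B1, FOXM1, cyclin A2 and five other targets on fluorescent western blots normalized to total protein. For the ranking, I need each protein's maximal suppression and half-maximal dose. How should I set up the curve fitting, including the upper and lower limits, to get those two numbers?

The natural model is a four-parameter logistic, with the top anchored by vehicle and the bottom estimated for each protein. Fixing the bottom at zero would erase the differences in maximal suppression that the ranking needs.

Several possible objections are minor here. The cells retain RB, DMSO is matched, and a day's growth from 40% confluence is unlikely to cause contact arrest. Total-protein normalization is appropriate within the linear range.

The dose range is less secure. Eight twofold doses end at 4,000/2⁷ ≈ 31 nM, which may already suppress a sensitive target. Vehicle would still define the top, but a midpoint below that dose would be extrapolated.

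The larger uncertainty is whether each curve has one lower plateau that represents CDK4 inhibition. Atirmociclib's selectivity is finite, and micromolar doses may engage CDK6 or other targets. A second decline, or a rebound, could then pull the fitted bottom and shift the midpoint while leaving a respectable fit. Nothing stated establishes a single-phase response in these cells.

The recommended fit uses linear signal normalized to each replicate's vehicle, with the top fixed at 100%, the slope free, and the bottom free but nonnegative. Maximal suppression is 100 minus the bottom, and the half-maximal dose is the concentration halfway between top and bottom, each reported with a confidence interval.

Before committing all three replicates, run one with the series extended to about 1 nM and inspect the unfitted points. Where a second phase appears, fit only through the first plateau, and where no plateau appears, report observed suppression at a common dose instead.

Most targets will probably fit adequately, with similar midpoints because they share the same G1 arrest. Confidence that the ranking will reflect promoters is much lower, since suppression at 24 hours also depends on protein turnover and cell-cycle distribution.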